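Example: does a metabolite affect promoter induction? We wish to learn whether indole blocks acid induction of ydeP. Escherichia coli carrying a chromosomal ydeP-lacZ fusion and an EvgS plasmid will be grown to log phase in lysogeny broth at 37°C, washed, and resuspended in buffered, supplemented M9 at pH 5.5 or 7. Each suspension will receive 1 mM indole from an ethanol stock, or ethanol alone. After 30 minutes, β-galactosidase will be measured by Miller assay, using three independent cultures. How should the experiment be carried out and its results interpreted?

Let's follow a cell through this. In broth it has tryptophan and may already be making some indole, which could blunt induction in our control. But production is modest in log phase, and indole crosses membranes quickly, so washing removes it. Provided our M9 supplements contain no added tryptophan, the cell has little from which to make more.

Next it meets pH 5.5, with buffer holding the pH and nutrients supporting protein synthesis. This is mild acid for E. coli. EvgS signalling and the appearance of β-galactosidase take minutes, so 30 minutes is enough, and indole is present from the outset.

Could indole simply leave the cell too weak to make the reporter? It can carry protons across membranes, and acid adds to that burden. However, strong depolarisation and growth arrest generally need roughly 3 to 5 mM, whereas 1 mM is near what stationary broth cultures reach. We might get some slowing, but that is unlikely to erase a many-fold induction. An unrelated inducible reporter at pH 5.5, with and without indole, would show how much to allow for.

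So we can proceed as planned. We harvest each culture at the same early-log density, wash promptly, and split it into four prewarmed, aerated suspensions covering both pH values with and without indole. A 1 M stock gives 0.1% ethanol, matched in the controls. After 30 minutes we chill the samples, read their density, and assay them in neutral Z buffer so that medium pH does not affect the enzyme. We then compare the pH 5.5 to pH 7 activity ratios, keeping the absolute Miller units in view. Strong induction with ethanol alone that shrinks or disappears with indole means that 1 mM indole inhibits or blocks acid induction of ydeP, although it does not show direct binding to EvgS. Similar induction in both means no detectable block at this dose.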